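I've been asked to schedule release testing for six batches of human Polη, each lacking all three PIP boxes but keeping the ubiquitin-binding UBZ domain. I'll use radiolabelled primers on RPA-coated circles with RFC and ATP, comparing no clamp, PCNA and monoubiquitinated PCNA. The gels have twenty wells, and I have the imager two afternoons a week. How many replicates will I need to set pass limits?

Before counting replicates, I need to know what value a good batch scatters around. I'm tempted to say "no change", but these mutations only stop the enzyme gripping something that will still be sitting on its substrate. An occupant that can't be used may well get in the way.

For me that occupant is the loaded clamp, which probably restricts access to the primer end. Limits centred on no change would be too high, and extra replicates would just make me more confident in rejecting good batches.

Triple PIP mutants extend less with either clamp in this assay. I can't expect ubiquitin to make up the loss, since stimulation through the UBZ requires a surviving PIP box.

The evidence is qualitative, so I have no variance to borrow. I'll spend the first afternoon on replicates of verified preparations, dividing the fraction extended with each clamp by that without. Their scatter will set the replicate number and limits. Every later gel gets wild type to confirm loading, and a batch passes with normal no-clamp activity and both ratios below one.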